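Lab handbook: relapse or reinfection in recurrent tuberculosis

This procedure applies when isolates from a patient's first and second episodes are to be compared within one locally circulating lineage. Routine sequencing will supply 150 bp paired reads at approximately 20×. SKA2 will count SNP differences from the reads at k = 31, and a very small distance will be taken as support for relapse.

1. Plan to lower `--min-count` from 5 to 3. At routine depth the default loses most real SNPs, so reinfection with a related strain can pass for relapse. At 3, expect to find about nine in ten, with false calls uncommon.
2. Run `ska cov` at k = 31 on the batch's shallowest isolates. The expected recovery is based on simulated data, so observed counts govern the setting.
3. Take a lower trial value from the fitted cutoff or the trough separating errors from genomic coverage. Do this even when the main peak exceeds 5, since many real k-mers lie below the peak.
4. Build a few pairs at both settings, and compare distances, missing sites and `ska nk` totals. Fewer missing sites and totals approaching 4.4 million justify the lower value.
5. Examine oversized totals for errors or contamination. Resequence or map isolates whose totals stay small, because part of their genome remains unrepresented.
6. Repeat `ska build` on the full batch with the justified count, and classify each recurrence from those distances.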